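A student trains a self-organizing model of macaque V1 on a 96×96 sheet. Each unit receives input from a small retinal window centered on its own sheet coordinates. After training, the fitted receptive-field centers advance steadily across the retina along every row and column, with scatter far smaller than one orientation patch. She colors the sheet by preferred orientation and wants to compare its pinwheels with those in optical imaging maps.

In primate V1, moving across the cortex means moving smoothly across the visual field, so cortical orientation domains should have counterparts in visual space.

**When does a colored model sheet mislead?**

It misleads when sheet position fails to track visual position globally. In topographic ICA, distant clusters can view the same spot with orthogonal preferences. Such units must be replotted at their fitted centers and tested for clustering there.

**Does that concern apply to her model?**

It does not. Her fitted centers progress in order over the entire sheet, with little scatter. Plotting the units in visual space would redraw essentially the same picture, so the sheet can stand in for cortex.

**How should she proceed?**

She should analyze the sheet directly. She can estimate domain spacing from the peak of the map's Fourier spectrum, then locate points around which orientation turns through 180°. Multiplying the number of these pinwheels per unit area by the squared spacing gives a density she can compare with the imaging maps.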